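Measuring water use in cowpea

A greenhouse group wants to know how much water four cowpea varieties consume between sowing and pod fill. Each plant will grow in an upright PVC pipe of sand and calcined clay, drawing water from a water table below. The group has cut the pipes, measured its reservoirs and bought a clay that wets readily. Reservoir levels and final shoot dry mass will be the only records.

Fit every rooting pipe with a polyethylene sleeve, although no roots will be collected. In this kind of column, soybean can grow stunted and shallow-rooted against bare PVC, so even well-watered plants may misrepresent normal water use. The cause is unknown, and cowpea may respond differently. Omit sleeves only after comparing shoot mass and rooting depth in replicated lined and unlined pipes.

Also grow some cowpeas to maturity in the purchased clay. A product can wick well and still cause necrotic leaves or early death. Once it passes, proceed as follows.

1. Blend granitic sand and calcined clay 60:40 by volume.
2. Cap a lower pipe 10 cm wide and 40–60 cm tall. Place 5 cm of gravel at its inlet, fill with mix, and attach a sight tube and a reservoir-fed float valve.
3. Lay 36-µm nylon mesh over the bed and couple on a 50-cm rooting pipe.
4. Insert the sleeve, open at the bottom so that mix touches mesh, and tap while filling. Sleeve the borders too, because small border plants cast less shade.
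5. Set the water table 2 cm below the mesh. Saturate from above and drain until moisture stabilizes, about four days.
6. Sow, cap until emergence, and mulch with 1 cm of gravel.

Water use equals the fall in reservoir level multiplied by reservoir cross-sectional area. Exclude about four days after any water table change. Confirm that moisture profiles are steady and that loss becomes negligible once shoots are cut.

Finish by examining rooting depth in a few well-watered plants. If they are stunted, check the sleeve and clay, then surface moisture. The top may hold only about 20% water by volume, in which case a shorter column may help.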